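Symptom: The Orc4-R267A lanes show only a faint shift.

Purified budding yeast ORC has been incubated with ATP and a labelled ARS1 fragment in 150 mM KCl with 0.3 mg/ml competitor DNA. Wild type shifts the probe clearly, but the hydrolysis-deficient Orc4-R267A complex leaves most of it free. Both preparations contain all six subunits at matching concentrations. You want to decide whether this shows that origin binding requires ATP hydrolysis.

Likely cause: The mutant has a binding defect in this assay. ATP normally raises binding around sevenfold, but R267A stays near the nucleotide-free level. Its reputation for normal binding comes from footprinting with less salt and competitor.

Remedy: Suppress hydrolysis by giving wild-type ORC ATPγS, and expect about as much shift as with ATP. Confirm the diagnosis on one gel.

1. Test each complex with ATP, ATPγS and no nucleotide. Pretreat nucleotide-free mixtures with apyrase before adding ORC.
2. Include an Orc1 Walker A mutant and a probe with a disrupted ORC site.
3. Quantify the single-ORC band as shifted/(shifted + free), and set wild type with ATP to 1.
4. Divide binding with ATP by binding without it. Below saturation, a value near one indicates lost stimulation.

If wild type binds with ATPγS where the mutant fails, the faint shift is not evidence that binding needs hydrolysis.

Limits: The evidence covers one origin, so check each new probe. Monitor ATPγS turnover in long incubations, and do not infer equal dissociation rates from equal shifts.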